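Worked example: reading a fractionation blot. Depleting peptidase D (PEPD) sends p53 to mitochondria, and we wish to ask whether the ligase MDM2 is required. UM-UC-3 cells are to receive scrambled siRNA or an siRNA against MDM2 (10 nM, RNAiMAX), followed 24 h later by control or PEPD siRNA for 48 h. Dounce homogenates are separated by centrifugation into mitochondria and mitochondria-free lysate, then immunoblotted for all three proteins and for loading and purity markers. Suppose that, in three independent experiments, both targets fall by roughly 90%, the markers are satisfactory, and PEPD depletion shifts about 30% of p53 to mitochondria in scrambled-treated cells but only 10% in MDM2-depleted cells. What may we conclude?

My first question is whether those percentages share a denominator. MDM2 promotes p53 degradation, so its loss could enlarge the total pool, and 10% of a tripled pool equals 30% of the original. Equal loading would not cancel that. A tripling is plausible with wild-type p53, but UM-UC-3 carries mutant p53, which is often already stabilised. I would expect a smaller rise, and even a doubling would leave mitochondrial p53 down by a third. The existing blots can settle this.

I also notice that scrambled RNA controls for transfection but not for the MDM2 siRNA's own off-target effects. To explain the result, though, an unintended target would have to remove two thirds of this particular response. At 10 nM, with strong knockdown of a ligase whose monoubiquitination of p53 is known to favour mitochondrial trafficking, I find that much less likely than an on-target effect. A second sequence would be reasonable confirmation.

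I conclude that MDM2 is probably needed for efficient movement of p53 to mitochondria after PEPD depletion. I would report mitochondrial p53 per mitochondrial marker alongside the percentages, checking that the PEPD-dependent increase itself shrinks. The remaining 10% could reflect residual MDM2 or another route, so I cannot claim an absolute requirement or that ligase activity is responsible.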